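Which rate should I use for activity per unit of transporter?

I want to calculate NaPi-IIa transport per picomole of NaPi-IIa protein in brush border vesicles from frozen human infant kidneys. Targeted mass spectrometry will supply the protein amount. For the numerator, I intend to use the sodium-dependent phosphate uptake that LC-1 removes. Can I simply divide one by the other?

That ratio would likely be too high. LC-1 also blocks NaPi-IIb and NaPi-IIc, and in these vesicles its inhibition exceeds that of NaPi-IIa-selective BAY-767 by roughly 20–40 percentage points.

Assay vehicle, 100 µM LC-1 and 100 µM BAY-767 side by side with matched 1% DMSO, a recommended design still unverified by a separate human NaPi-IIa assay. List the LC-1-sensitive rate as estimated total SLC34 transport. Stating the assumption that BAY-767 stays selective at 100 µM, divide the BAY-767-sensitive rate by your protein amount and present that ratio as a lower bound.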